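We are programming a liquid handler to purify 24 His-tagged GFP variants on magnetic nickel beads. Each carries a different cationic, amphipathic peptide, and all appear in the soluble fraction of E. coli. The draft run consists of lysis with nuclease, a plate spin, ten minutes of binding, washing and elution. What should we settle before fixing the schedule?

Put a sarkosyl incubation ahead of the plate spin. Such peptides can keep soluble fusions from binding nickel, possibly by concealing the tag, so a fast run with nuclease may discard much of your product. Adjust each crude lysate to 0.2% sarkosyl, seal, and agitate gently at room temperature for 15–18 hours. Then clarify, bind, wash, elute with imidazole plus 0.2% sarkosyl, and dialyze. Expect better capture of still-folded protein. Magnetic beads are an untested extension, so pilot several wells with and without treatment, blotting the unbound fractions and checking fluorescence per mole.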